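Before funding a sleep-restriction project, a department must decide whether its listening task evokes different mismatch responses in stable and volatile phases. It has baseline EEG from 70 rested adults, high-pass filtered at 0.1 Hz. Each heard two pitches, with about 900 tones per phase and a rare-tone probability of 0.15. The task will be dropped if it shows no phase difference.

1. Why not start with the usual five identical predecessors per trial? Roughly 60 drift-laden trials per cell reveal mismatch but can miss its smaller, noisier modulation, so a useful task might be dropped.
2. What should replace that rule? Prespecify two identical predecessors in both phases, labelling changes as deviants and each run's third tone as standard. Counts nearly double.
3. How can the department check this thinly tested choice? It should compare both rules. A similar estimate with wider confidence limits under five suggests low power.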